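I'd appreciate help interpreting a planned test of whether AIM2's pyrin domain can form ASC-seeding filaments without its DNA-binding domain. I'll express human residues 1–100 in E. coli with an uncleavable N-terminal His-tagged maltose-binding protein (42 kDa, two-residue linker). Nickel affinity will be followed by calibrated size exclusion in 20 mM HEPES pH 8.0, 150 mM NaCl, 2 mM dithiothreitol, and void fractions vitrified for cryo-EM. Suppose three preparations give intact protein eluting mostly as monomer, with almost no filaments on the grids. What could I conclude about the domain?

At face value, intact monomer and nearly empty grids would suggest that the pyrin domain cannot polymerise without the DNA-binding HIN domain.

The tag undermines that reading. Pyrin domains are only about 11 kDa and pack tightly into a helical filament, each contacting several neighbours. You would be attaching a protein roughly four times that mass to every subunit, with just two residues of slack. That is very likely to obstruct assembly, and N-terminal maltose-binding protein is a standard way of keeping such domains monomeric. Three preparations would all share this block.

Insert a TEV site, purify the monomer, and compare cleaved and uncleaved protein at matched concentrations by sedimentation and negative-stain EM. I would expect filaments after cleavage. Then test seeding directly by following ASC pyrin domain polymerisation with and without those filaments, since your present design never measures it.

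You could conclude only that this fusion stays mostly monomeric under these conditions. The result would not show that the pyrin domain needs the HIN domain to assemble or to seed ASC.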